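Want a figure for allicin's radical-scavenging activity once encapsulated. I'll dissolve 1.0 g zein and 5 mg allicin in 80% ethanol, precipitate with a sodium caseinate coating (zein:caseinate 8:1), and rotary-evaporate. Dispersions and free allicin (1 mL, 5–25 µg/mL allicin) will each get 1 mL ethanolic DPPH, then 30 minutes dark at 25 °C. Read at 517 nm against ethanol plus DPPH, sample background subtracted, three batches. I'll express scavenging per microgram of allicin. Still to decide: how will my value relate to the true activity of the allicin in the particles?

The particles contain 1,000 mg zein and 125 mg caseinate for 5 mg allicin, which is 225 times as much protein by mass, and more if allicin is lost during evaporation. My dispersions will therefore carry roughly 1–6 mg/mL protein. Could that scavenge DPPH by itself? Both proteins have oxidisable residues, zein usually brings maize pigments with it, and milligram-per-millilitre amounts are enough to bleach DPPH appreciably. Allicin is a fairly weak DPPH scavenger and is present only in micrograms.

Nothing in the plan removes this contribution. Background subtraction corrects for colour and turbidity, but not for DPPH consumed by protein, and the free allicin contains no carrier. Protein also rises in step with allicin, so a tidy dose response would prove nothing.

I need empty particles, processed identically and matched for protein at each dilution, plus a measurement of retained allicin by HPLC. Loaded minus empty will give an approximate allicin contribution. As planned, my value will overestimate allicin's activity, probably severely, and may mostly measure the carrier.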